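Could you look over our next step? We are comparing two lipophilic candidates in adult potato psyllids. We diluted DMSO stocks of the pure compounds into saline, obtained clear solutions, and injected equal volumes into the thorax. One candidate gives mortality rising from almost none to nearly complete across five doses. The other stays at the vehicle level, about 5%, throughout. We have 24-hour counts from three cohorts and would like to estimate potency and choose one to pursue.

Your counts can be analyzed as they stand. A flat response from a lipophilic compound would concern me if it had been applied to the cuticle or a leaf without surfactant, because poor contact delivery can hide activity. You injected yours, which bypasses the cuticle, so there is no reason to repeat the work with Tween-80.

Here is the plan.

1. Confirm that DMSO was matched across groups and that vehicle mortality was below 10% in each cohort.
2. Adjust for background deaths with (T − C)/(1 − C), taking T as the treated fraction dead and C as the control fraction.
3. Fit a probit or logistic curve against log dose for the active candidate, and check that the cohorts agree. Report its LD50 with a 95% confidence interval, the route and the vehicle.
4. Report the other as causing no detectable mortality at 24 hours up to the highest injected dose. Do not extrapolate an LD50 for it.

Pursue the first candidate. Extend the second one's dose range only if solubility allows and weaker activity would interest you.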